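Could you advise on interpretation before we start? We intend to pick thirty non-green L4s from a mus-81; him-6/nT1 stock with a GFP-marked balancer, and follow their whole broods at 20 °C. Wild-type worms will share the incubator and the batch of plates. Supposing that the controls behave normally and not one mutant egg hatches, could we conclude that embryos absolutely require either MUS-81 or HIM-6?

Healthy controls would dispose of the obvious worry about plates or temperature.

They would not address the fact that your subjects have a past in common as well as a genotype. Whenever two things always occur together in an experiment, the outcome can't be assigned to just one of them, even if the other seems to have been left behind. Your thirty mothers all have nT1-bearing parents, and for this genotype that route overstates lethality. You would probably get your zero, and infer an absolute requirement from what is really a partial one.

The parental balancer can matter even in worms that no longer carry it. Derived from him-6/nT1, mus-81; him-6 gives no viable progeny, but derived from mus-81/hT2; him-6 it gives about 15–20%. The cause is unknown, and genetic background isn't fully excluded.

Outcross the mutations at least four times, build the hT2 stock and freeze it early. Score eggs from the non-green daughters of green mothers. Separately, try to keep an unbalanced line going for several generations and genotype it, since a continuing line refutes complete lethality. Meanwhile, you could say only that no eggs hatched from your nT1-derived homozygotes, and that the balancer may contribute.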